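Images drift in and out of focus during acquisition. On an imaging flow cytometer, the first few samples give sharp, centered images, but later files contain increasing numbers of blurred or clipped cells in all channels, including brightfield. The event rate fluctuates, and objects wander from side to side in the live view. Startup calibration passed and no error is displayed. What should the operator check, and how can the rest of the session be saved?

Wandering objects and a fluctuating event rate point to unstable flow, most likely from a partial clog or bubble.

1. Stop, recover the sample, and check sheath, waste and, if used, focusing bead levels.
2. Purge bubbles, then run the cleaning cycle and rinse thoroughly.
3. Run beads. If they still wander, repeat the cleaning and look for leaks, then call service. If only cells misbehave, suspect clumping.
4. Filter the remaining samples through 40 µm mesh, add 2 mM EDTA if compatible, and resuspend just before loading.
5. Let the stream stabilise and recheck an early sample before continuing.

Keep waiting samples cold and dark, or fix them. Rerun affected samples where possible, since gating for focused, unclipped cells can bias the populations.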